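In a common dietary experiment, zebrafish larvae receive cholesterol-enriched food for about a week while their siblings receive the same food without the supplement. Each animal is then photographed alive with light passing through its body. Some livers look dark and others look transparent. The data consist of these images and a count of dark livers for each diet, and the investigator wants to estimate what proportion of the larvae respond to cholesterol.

The interval since the last meal is unstated, yet it helps determine the count. A liver looks dark when its lipid droplets scatter enough light. Let p be the proportion of responders, and s(t) the chance that a responder looks dark after t hours without food. If other larvae stay clear, the expected dark fraction is f(t) = p × s(t).

The count therefore estimates p only when s is near one. In fed larvae, s is roughly two thirds. It is only slightly higher after one day, and approaches one after two. Extra cholesterol does not close the gap.

It follows that both groups should spend about 48 hours in clean, food-free water before imaging. Hold camera and lamp settings constant, count dark livers, and divide mean liver gray value by adjacent muscle gray value, which gives lower ratios for darker livers.

Then test the assumptions. Fasted controls must remain clear, and Oil Red O should confirm lipid. Because s is only loosely known, track some individuals at 0, 24 and 48 hours. Describe the estimate as fasting-associated steatosis, with the duration stated.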